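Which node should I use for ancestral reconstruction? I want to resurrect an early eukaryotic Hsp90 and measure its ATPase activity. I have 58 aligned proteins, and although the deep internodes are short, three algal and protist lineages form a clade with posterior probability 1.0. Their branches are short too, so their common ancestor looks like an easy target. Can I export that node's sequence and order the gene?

First check the evidence that this exclusive ancestor existed. Faster lineages can attract each other, leaving slow ones united only by residues they never changed. Support can be high, even with the longest branches dropped. You need a divergence ranking that does not depend on your tree.

1. Compare each sequence's amino acid composition with the mean by chi-square. A pass speaks only against compositional bias.

2. At columns invariant in all but one or two sequences, tally each sequence's unique substitutions. Count two in one column only if clearly independent.

3. Make 100 random sequences of alignment length with average residue frequencies. Add each alone, run parsimony with 20 random addition orders, and note its attachment, including group stems. They tend to land on divergent branches.

4. Delete sequences or groups drawing at least 5% and rerun, for about four rounds. This matters most, because extremes conceal moderately fast lineages. With few taxa left, chance approaches 5%, so use ranks.

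5. Redo both measures with each remaining lineage's slowest member, since relatives mask each other's changes. Count only single unique substitutions, retaining a few outside taxa to define conserved columns. Reestimate likelihood branch lengths and compare terminals with internodes. Neighbors only about twice as long as your clade's branches may suffice when internodes are much shorter.

6. Map functional differences, such as retained partner-binding regions, because shared constraints can also unite unrelated proteins.

Now compare the rankings with all your groups, including expected ones. If your three stay slowest, especially with the next slowest as sister, suspect that they are leftovers. If locally fastest, suspect long-branch attraction. Whenever divergence or function predicts the clade, treat it as indistinguishable from artifact and reconstruct under alternative topologies before ordering. Otherwise, accept it provisionally after the usual model and sampling checks.

None of this disproves a clade. The cutoff is heuristic, and the evidence comes mainly from one protein, without simulations or profile mixture models. Look for agreement from other genes, indels or intron positions, since extra sites alone can reinforce bias.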